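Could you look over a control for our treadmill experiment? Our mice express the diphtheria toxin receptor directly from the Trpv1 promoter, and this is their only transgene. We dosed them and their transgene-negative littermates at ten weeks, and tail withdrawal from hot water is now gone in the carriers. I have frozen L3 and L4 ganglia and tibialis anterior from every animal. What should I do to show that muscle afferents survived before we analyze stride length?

Count neurons positive for both parvalbumin and Runx3 in the lumbar ganglia you already have, blind to genotype. Express the result per ganglion, because removing nociceptors inflates every surviving population's percentage.

Next, label tibialis anterior for neurofilament and VGLUT1, and total the innervated spindles across equivalent regions. Compare carriers with littermates, treating each mouse as one replicate. Stain spare ganglion sections for TRPV1 to confirm that the intended cells disappeared.

Hindlimb sampling can mislead when the receptor is unlocked by constitutive Trpv1-Cre. Certain back muscle proprioceptors express Trpv1 as embryos and would then carry the receptor for life, leaving them vulnerable even to adult dosing. That design calls for thoracic ganglia, back muscle and the median motor column as well.

Your receptor comes straight from the promoter, so it follows expression at ten weeks, long after that embryonic phase has ended. You therefore have no need to collect trunk tissue on that account. If neuron and spindle numbers match the littermate values, report those findings and move on to stride length.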